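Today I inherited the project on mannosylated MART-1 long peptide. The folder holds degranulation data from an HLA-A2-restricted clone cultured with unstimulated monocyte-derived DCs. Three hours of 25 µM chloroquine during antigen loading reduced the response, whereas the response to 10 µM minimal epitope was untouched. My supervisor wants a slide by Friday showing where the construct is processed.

That 10 µM control is probably saturating, so it could look normal even with fewer HLA-A2 molecules. Chloroquine itself can lower surface HLA-A2, which could mimic blocked processing. I need to stain identically treated DCs and calculate each donor's drug-to-vehicle ratio after subtracting background. If it falls, my slide can only say "chloroquine-sensitive, with processing and MHC-I loss unresolved."

These DCs were also unstimulated. I will test proteasome and cathepsin S inhibitors, with the same staining, both with and without LPS given alongside antigen, because TLR4 activation can make presentation proteasome-dependent.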